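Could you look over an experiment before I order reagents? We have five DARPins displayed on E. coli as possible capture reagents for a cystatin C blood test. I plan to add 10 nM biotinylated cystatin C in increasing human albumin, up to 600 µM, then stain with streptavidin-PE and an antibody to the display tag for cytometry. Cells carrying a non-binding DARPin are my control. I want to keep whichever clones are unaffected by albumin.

Add a strain displaying an unrelated cystatin C binder, ideally from another scaffold, and take it through the entire albumin series. Neither it nor your display tag should bind albumin.

You need it because "unaffected" may not look flat. Hundreds of micromolar albumin can lift the PE signal of cells that capture target while non-binders stay at background. Your control would miss this, and a DARPin losing some binding could look perfectly steady.

For each sample, subtract background from PE and divide by the tag signal. Divide that value by the same strain's albumin-free value to get R. Then calculate Q = R(DARPin)/R(reference) at each concentration. Favor clones whose Q stays near one, and suspect competition where it drops progressively. If the non-binder brightens too, sort out nonspecific staining first.

The effect has little documentation, so let your reference show whether it occurs on E. coli. Q is also an unvalidated approximation that assumes equal proportional enhancement. Match target occupancy where you can, and try a second reference before discarding a borderline clone.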